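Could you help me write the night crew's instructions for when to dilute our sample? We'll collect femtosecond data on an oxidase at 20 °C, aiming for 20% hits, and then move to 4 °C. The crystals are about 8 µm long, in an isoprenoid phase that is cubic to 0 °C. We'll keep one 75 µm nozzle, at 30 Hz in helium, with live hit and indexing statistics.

Your rule has to survive a temperature change in a free-standing stream. When a viscous material flows differently, a beam may cross more of it, and coincidences become commoner at the same concentration. Your crew could see indexing slip after cooling, decide that the sample is overloaded or spoiled, and dilute away their best data rate of the night.

Tell them what to expect. The warm stream breaks off regularly under the pulses, whereas the cold one, probably being stiffer, can emerge wider and collect into lumps. Hits may about double, with roughly seven in ten indexing instead of nine, most likely because more shots contain several crystals. That still leaves more indexed frames per minute. The sizes aren't well established, so have them check the camera and the actual yield.

For a hit fraction H, they should expect about −(1 − H)ln(1 − H)/H of hits to contain one crystal, which is 77% at 40% hits. If indexing is near that, they should keep collecting. If it's far lower, they should look for false hits or damaged crystals. Where overlapping lattices dominate, have them try multi-lattice indexing first, and dilute only if that fails and hits stay above about 63%.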